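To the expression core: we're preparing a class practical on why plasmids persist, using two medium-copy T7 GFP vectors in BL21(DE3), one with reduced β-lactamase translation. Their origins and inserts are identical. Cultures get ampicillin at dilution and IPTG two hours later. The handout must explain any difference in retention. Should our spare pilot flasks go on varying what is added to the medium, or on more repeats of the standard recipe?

A difference in insert toxicity would be the usual concern, but both vectors express the same GFP.

What decides your choice is that a single alteration has two routes to the same outcome. Whenever that is so, the route with the more familiar story tends to get the credit, and repetition cannot expose the mistake, because both routes operate in every repeat.

Your weakened vector leaves ampicillin intact for longer, and it also asks the cell to make less enzyme. The handout would naturally say that surviving drug holds back plasmid-free cells. Yet even with a weak marker, ampicillin may stop being inhibitory about an hour into induction, leaving most of the production period unselected. You could end up teaching a mechanism that contributes almost nothing.

So vary the medium. In induced T7 cultures of this kind, the retention gain is essentially the same with no ampicillin, probably because the marker costs less to make. Grow both vectors with and without ampicillin, each with and without IPTG, and sample at induction, every few hours and overnight. Divide colonies on selective agar by colonies on plain agar, using a dose that kills the host but spares both carriers, which may be 20 µg/mL. Then compare the gain, weakened minus original, between the two media. Give selection a place in the handout only if the gain shrinks without the drug. If it holds, tell the class that it is independent of selection, with burden the likely but unproven reason.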